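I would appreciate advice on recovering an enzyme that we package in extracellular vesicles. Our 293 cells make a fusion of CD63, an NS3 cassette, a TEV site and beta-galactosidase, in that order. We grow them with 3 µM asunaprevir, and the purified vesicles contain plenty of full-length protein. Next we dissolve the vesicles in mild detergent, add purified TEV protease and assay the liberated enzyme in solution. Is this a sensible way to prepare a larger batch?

Yes, your workflow suits that goal. Inhibited production fails when NS3 itself is expected to free the cargo inside intact, isolated vesicles. Washing and warming do not appreciably restart that reaction, so anyone relying on it should leave the drug out of the culture. You open the membrane and supply a different protease, which means your release step needs no NS3 activity. The inhibitor simply keeps the enzyme on its anchor while it is sorted.

1. Grow the larger culture with 3 µM asunaprevir, harvest at 48 hours and purify the vesicles in the cold.
2. Save an untreated aliquot, then dissolve the rest in a detergent that both TEV and your enzyme tolerate.
3. Digest a small portion first, sampling over time alongside a tube without TEV.
4. Blot for beta-galactosidase and divide the free signal by the sum of the free and fusion signals.
5. Digest the remainder for the shortest time that reaches the plateau, and measure activity.

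If digestion is poor, check TEV activity and the accessibility of its site.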